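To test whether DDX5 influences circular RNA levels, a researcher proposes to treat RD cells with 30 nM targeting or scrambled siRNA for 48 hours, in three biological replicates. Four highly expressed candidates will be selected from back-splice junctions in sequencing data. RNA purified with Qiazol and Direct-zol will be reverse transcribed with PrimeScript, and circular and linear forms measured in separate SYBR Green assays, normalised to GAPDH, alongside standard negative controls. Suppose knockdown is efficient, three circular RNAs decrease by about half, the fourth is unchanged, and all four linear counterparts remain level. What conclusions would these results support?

Let's put the clocks side by side. DDX5 protein probably takes roughly a day to fall, leaving another day for existing circles to disappear. If their half-life is roughly 24–48 hours and cells double in about 36, decay plus dilution halves the pool in 14–21 hours. A twofold fall is therefore feasible with a strong cut in production, while an unusually stable fourth circle could lag.

Should the linear forms rise in compensation? If a circle takes roughly 5% of its gene's output, redirecting all of it would be invisible by qPCR. Level linear RNAs are thus unsurprising. They also argue against GAPDH drift or poorer RNA input, which would have to shift three assays by a whole cycle while sparing the other five.

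Could we be measuring something other than circles? Divergent junction primers should be selective, and a linear artefact should follow its unchanged parent transcript. Junction sequencing and RNase R resistance would confirm their identity.

We would conclude that DDX5 knockdown lowers three of these four circular RNAs without a matching change in host transcripts, supporting a selective role in maintaining their levels. A second siRNA or rescue would secure the attribution. We have not shown direct action, a global effect, or whether formation or stability changed.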